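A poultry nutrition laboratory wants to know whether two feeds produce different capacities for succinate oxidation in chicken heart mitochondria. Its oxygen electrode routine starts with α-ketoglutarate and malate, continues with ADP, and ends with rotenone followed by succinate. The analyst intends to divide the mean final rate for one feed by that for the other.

Write each observed rate as R = C × (1 − s), where C is the rate with glutamate present and s is the fraction suppressed under α-ketoglutarate. Then:

R₁/R₂ = (C₁/C₂) × (1 − s₁)/(1 − s₂)

The analyst recovers C₁/C₂ only if suppression is equal. Rotenone cannot guarantee this, because it leaves the following transamination running:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Added α-ketoglutarate favours oxaloacetate, a succinate dehydrogenase inhibitor and the probable cause of suppression. In brain mitochondria, s can be roughly 0.4 or more. If the group with greater capacity is suppressed more, the rates can match, and no common multiplier restores the difference.

It follows that C must be measured, using glutamate to pull oxaloacetate down. Omit α-ketoglutarate and add 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate. Follow with about 1.5 µM rotenone and 10 mM succinate, titrating for sufficiency, and compare the feeds on that plateau.

Whether chicken heart behaves like brain is uncertain. Run both backgrounds separately on every preparation and obtain s = 1 − R/C for each feed.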